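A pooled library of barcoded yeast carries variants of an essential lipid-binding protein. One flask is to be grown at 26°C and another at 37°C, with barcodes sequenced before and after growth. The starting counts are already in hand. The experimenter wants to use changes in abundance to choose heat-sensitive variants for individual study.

Counts reflect growth, so define s(T) as ln(final variant/wild-type ratio ÷ initial ratio), divided by elapsed time. Heat can lower s by destabilizing the protein, but may raise it by supplying more ligand, such as PI(4,5)P2. With opposing contributions, s(35) need not lie between s(26) and s(37), and deeper sequencing of those two flasks cannot reveal a dip.

Therefore, add a 35°C flask to the first selection. Keep variants that are fit at 26°C but depleted in either warm flask, and claim function only where measured. How often dips occur is unknown, so confirm each in individual cultures.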